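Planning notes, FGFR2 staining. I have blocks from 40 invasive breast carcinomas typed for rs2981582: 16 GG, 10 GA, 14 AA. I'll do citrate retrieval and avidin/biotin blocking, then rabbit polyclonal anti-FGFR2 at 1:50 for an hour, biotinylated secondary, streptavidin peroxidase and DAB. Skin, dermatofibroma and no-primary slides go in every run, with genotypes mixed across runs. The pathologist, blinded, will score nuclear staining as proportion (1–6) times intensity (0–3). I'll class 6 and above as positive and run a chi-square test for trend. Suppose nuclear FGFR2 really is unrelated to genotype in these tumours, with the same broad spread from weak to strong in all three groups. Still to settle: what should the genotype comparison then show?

The comparison should show similar proportions of positive tumours in all three genotypes, with no significant trend from GG through GA to AA. If about half of all tumours reach a score of 6, for example, I would expect roughly 8 of 16, 5 of 10 and 7 of 14, give or take a couple in each group. The percentages may look uneven, since a single GA case moves that group by ten points, and there is the usual chance of about one in twenty of getting p below 0.05 anyway.

Could putting the cutoff at 6 change this, given that there is no agreed threshold? To create a real difference, it would have to cut off different fractions of the three groups, which requires their score distributions to differ. Here they are the same. Moving the line to 4 or 9 would raise or lower the expected positive rate in all three together, and there is no underlying association for it to hide. Trying several cutoffs and keeping the best would inflate false positives, but mine is fixed in advance. Blinded scoring and mixing genotypes across runs also keep reader and staining variation from tracking genotype.

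I will keep 6 as the threshold and report the three proportions with confidence intervals and the trend test. The expected wording is that no association was detected between rs2981582 genotype and nuclear FGFR2 in these 40 carcinomas.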